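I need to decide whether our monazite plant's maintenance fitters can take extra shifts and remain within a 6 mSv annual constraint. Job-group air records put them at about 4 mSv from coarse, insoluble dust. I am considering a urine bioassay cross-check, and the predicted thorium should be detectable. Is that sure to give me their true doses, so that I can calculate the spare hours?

No. Without it I could approve hours on understated doses, since bioassay can imply several times the air-based intake. But the gap depends on assumed particle size and breathing mode, and neither estimate is established as right.

I'll still do it, alongside arithmetic group means and repeated personal sampling. I'll divide background-corrected 24-hour excretion by the ICRP prediction for 1 Bq/day over each fitter's exposure period, then calculate doses across plausible sizes, breathing modes and dissolution rates. The extra shifts can wait, and if bioassay is consistently higher, I'll tighten dust controls first.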